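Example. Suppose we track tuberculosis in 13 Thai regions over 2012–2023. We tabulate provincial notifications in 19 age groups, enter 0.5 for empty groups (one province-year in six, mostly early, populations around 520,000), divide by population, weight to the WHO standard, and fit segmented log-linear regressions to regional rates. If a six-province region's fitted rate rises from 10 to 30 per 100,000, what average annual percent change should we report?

I'll start with what segmented regression of standardised rates was built on, which is largely cancer registry data. It quietly relies on counts large enough for stable logarithms, on zeros that mean no cases, and on reasonably constant ascertainment. Do these notifications have those properties?

A six-province region holds about 3.1 million people, so a rate of 10 implies roughly 310 cases a year, which is ample. Still, the added halves fall mostly early, so they could raise the baseline and flatten the trend. Each adds about 0.1 per 100,000 to a province's rate, assuming that the group's standard weight resembles its population share. If two of the six provinces each had five empty groups in an early year, the regional rate would gain roughly 0.16. Removing that raises the annual change by less than 0.2 percentage points. To move it by a whole point, I would need almost 1 per 100,000 of artificial baseline, or about 60 of the region's 114 cells empty. That is implausible for ordinary zeros among 310 cases.

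Constant ascertainment is less assured. Rates of 10 to 30 are well below Thailand's tuberculosis incidence, so better detection or reporting could contribute to the rise. Empty childhood groups are unsurprising, but an entirely empty province-year would indicate missing reports, and I would treat it as missing. Nothing given establishes that, so I take this as a reason to describe the result as a trend in notifications.

There are eleven annual intervals from 2012 to 2023, and the duration-weighted slopes of a continuous segmented fit depend only on its fitted endpoints. The calculation is therefore 100 × (3^(1/11) − 1). I would report an average increase of about 10.5% a year in the age-standardised notification rate, with the model's confidence interval.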